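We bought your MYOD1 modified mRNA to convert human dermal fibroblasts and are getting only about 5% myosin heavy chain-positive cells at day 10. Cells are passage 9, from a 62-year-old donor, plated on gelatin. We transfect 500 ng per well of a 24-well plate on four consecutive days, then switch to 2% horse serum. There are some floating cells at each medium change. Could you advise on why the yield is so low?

The likeliest explanation is that the cells aren't getting enough MYOD1 for long enough, compounded by older fibroblasts being harder to convert. Both the mRNA and the protein are short-lived, so four doses may end before most cells have activated their own muscle programme. The floating cells also suggest some toxicity, and repeated transfection can trigger an interferon response that suppresses translation of later doses.

For the next run, I'd compare 125, 250 and 500 ng per well daily for seven days, scaling the transfection reagent with the RNA and keeping your current schedule as a control. Start at 70 to 80% confluence, omit antibiotics and change the medium four to six hours after each dose. Switch to 2% horse serum with insulin-transferrin-selenium after the fourth dose, so that MYOD1 is still present as differentiation begins. Use Matrigel or laminin too, because myotubes can peel off gelatin and may be among your floating cells.

The quickest diagnostic is to stain spare wells for nuclear MYOD1 about eight hours after the first and fourth doses. If fewer than half are positive after the first, optimise delivery with a GFP mRNA and a reagent designed for mRNA. If staining starts strong but is weak by the fourth, suspect interferon, and use a lower dose with 200 ng/ml B18R. A reagent-only well will show whether the lipid itself is killing cells.

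If MYOD1 stays strong but little myogenin appears by days 5 to 7, the cells are probably the limitation. Slow growth and large, flat cells would point to senescence. Go back to passage 5 or earlier if you can, and run neonatal fibroblasts alongside as a positive control. For a persistently resistant donor, inducible lentiviral MYOD1 gives longer expression, provided integration is acceptable.

Keep the mRNA in single-use aliquots at −80°C. If GFP expresses well but a fresh aliquot gives no MYOD1, please send us the lot number and your images.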